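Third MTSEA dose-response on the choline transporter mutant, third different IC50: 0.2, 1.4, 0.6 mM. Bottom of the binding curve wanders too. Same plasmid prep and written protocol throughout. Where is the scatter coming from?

My best bet is MTSEA hydrolysis. Its half-life in neutral buffer at room temperature is on the order of 10 to 15 minutes, so variable delays between dissolving and adding it change the real dose. That shifts the IC50 and can leave the reaction incomplete at the top concentration, moving the bottom too. The powder also deteriorates with moisture, so store it desiccated at -20 °C and warm it before opening. Make the stock in ice-cold water just before use, and dilute each concentration into buffer seconds before adding it.

Next come the reaction conditions. Modification is covalent, so the apparent IC50 depends on exposure time, temperature and pH. Stagger additions and washes to give every well the same time, such as five minutes, and check the buffer pH at the working temperature. Wash thoroughly beforehand, because thiols from medium or damaged cells consume reagent, and residual choline may protect the site.

The third candidate is the binding window. Transfections vary even with one plasmid prep, and when expression is low, nonspecific binding makes up more of the signal. A poorly defined bottom then drags the fitted IC50 with it. Measure nonspecific binding on every plate with excess unlabeled ligand, such as 10 µM hemicholinium-3, and normalize to untreated specific binding.

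If you're labeling a cytoplasm-facing cysteine in cells, access may also vary. Though nominally permeant, even millimolar MTSEA may modify such a site poorly without enough detergent, so uneven permeabilization could move both the IC50 and the bottom. To check, keep cell density constant and titrate digitonin, normalizing to MTSEA-free cells at each dose. Use the lowest dose that gives maximal inhibition while preserving binding.

Start by comparing the raw counts from your three runs. If the bottom is highest when total binding is lowest, subtract nonspecific binding and refit with a shared bottom. Then, on one batch of cells, run duplicate curves with independently made fresh MTSEA and a third with dilutions left for 30 minutes. Matching fresh curves and a shifted aged curve show that handling delays could account for the scatter.

If it persists, open a new vial and measure a time course at one concentration, including the parent transporter as a control. The second-order rate constant from that is easier to compare between experiments than an IC50.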